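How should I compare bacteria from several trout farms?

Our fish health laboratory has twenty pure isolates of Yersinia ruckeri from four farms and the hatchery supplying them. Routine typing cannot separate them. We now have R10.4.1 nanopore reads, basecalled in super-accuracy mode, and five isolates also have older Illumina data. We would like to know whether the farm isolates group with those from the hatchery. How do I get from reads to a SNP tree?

Take candidate SNPs from two callers. Clair3's `--haploid_precise` sometimes classes real variants as heterozygous and deletes them despite good read support. Losses in some carriers create false differences if absence is read as reference. Losses in all carriers shrink distances and cannot be repaired by revisiting Clair3's output. Allowing every heterozygous call brings in far more false SNPs than true ones.

1. Aim for 100× depth and align to a close, complete reference.
2. Run Clair3 with the model matching your basecaller and `--include_all_ctgs --no_phasing_for_fa --haploid_precise`.
3. Independently run PACU or BCFtools on those alignments.
4. Filter the outputs separately. Begin around 0.8 allele frequency and set quality limits from each score distribution. The Illumina conventions of 0.9 and quality 30 are too severe.
5. Combine positions across both callers and all twenty isolates, then count bases at each position in each isolate. Assign N unless both strands give a clear majority.
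6. Where callers disagree, repeat Clair3 without the haploid option. Recover a heterozygous call only if the second caller and counts back it.
7. Retain repeats that map uniquely at normal depth, because blanket masking wastes SNPs long reads can resolve.
8. If recombination needs removing, use Gubbins and compare what it excludes for each caller.
9. Compare actual positions and alleles, since similar distances can conceal different SNPs. Build a tree per call set and regard conflicting branches as unresolved.
10. Check both mapping and assembly calls against your five Illumina datasets, as neither approach wins in every organism. Cross-check doubtful hatchery links with assemblies, for example using Snippy on Medaka-polished Flye output.

Evidence for the dropped calls is limited to a few Enterobacterales and one Clair3 version, and pooling and rescue are unbenchmarked. Both callers can also share basecalling errors, while Illumina comparisons may favour whichever approach uses the same caller.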